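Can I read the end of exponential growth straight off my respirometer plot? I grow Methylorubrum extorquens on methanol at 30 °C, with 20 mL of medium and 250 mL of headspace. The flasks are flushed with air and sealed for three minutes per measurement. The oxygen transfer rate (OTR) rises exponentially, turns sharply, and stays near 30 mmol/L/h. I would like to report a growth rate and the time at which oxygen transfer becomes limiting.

Yes, you can use the corner. That reading becomes misleading when the feed contains only a few percent oxygen, as in non-explosive methane mixtures. Respiration then removes an appreciable share of the headspace oxygen, which probably helps to round the curve over hours, and the plateau arrives well after growth first slows. Your flasks receive air, so depletion is usually negligible and the ordinary analysis applies.

1. Plot ln(OTR) against time. Leave out any lag and the noisy earliest readings, and fit the straight section before the corner. With time in hours, the slope is the specific growth rate per hour, provided oxygen use per unit of new biomass stays constant. The doubling time is ln(2) divided by that slope.

2. Average the readings on the plateau and find where your fitted exponential reaches that level. Report this time as the onset of limitation, with a precision no finer than your measurement interval. It should agree with the corner you see.

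3. Compare the plateau with the expected transfer capacity. Transfer follows OTR = kLa × (C* − C), where kLa is the transfer coefficient, C* is the saturation concentration and C is dissolved oxygen. When C approaches zero, the ceiling is kLa × C*. Use a kLa appropriate to your flask, fill, shaking speed and orbit, together with C* for your medium under air.

4. Confirm the interpretation with another filling volume, keeping the medium and inoculum the same. A larger fill should reach a lower plateau sooner, while the early exponential sections should overlap. This is the usual check that gas transfer sets the plateau.

You can then report the growth rate, the fitting window, the corner time and the plateau height, along with your shaking conditions. If you need a longer exponential phase, use less liquid or shake faster.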